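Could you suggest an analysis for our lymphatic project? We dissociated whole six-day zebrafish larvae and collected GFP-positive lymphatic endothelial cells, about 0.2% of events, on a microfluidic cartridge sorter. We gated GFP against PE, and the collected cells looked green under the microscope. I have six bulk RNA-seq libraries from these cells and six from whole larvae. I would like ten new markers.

Most people would rank by fold change, remove stress genes and take the top ten. All ten could be pancreatic. Digestive cells can pass your gate and microscope check through autofluorescence or weak reporter activity, and will do so in every replicate.

A gene exclusive to one cell type has enrichment of about (s·x + b)/(r·x + b), where s and r are that type's shares of sorted and reference RNA, x is expression within it, and b is your pseudocount. Abundant enzyme transcripts approach s/r, while modest lymphatic transcripts are pulled towards one.

Annotate the leading genes by organ. If elastase, trypsin and chymotrypsinogen appear together, set them aside and flag genes that track them across libraries. Then locate established, tissue-restricted lymphatic markers and search down to their ranks, even if that means passing a hundred genes or more.

Choose your ten after in situ hybridization in intact larvae, testing a few times as many as you need. Running qPCR on the sorted RNA would only reproduce any contamination.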